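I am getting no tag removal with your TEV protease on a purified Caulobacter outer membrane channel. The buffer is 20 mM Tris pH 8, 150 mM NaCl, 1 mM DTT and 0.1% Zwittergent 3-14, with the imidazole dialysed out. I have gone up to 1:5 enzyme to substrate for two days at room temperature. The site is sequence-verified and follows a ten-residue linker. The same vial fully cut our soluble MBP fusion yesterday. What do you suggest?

The Zwittergent 3-14 is the likeliest cause. It can inactivate TEV, and your enzyme, linker and remaining buffer all look fine, so more enzyme or time is unlikely to help.

To confirm, digest your MBP fusion with and without 0.1% Zwittergent for a couple of hours. If the detergent blocks cleavage, move the channel into DDM. Bind it to its affinity resin (leaving out DTT if the resin is sensitive), wash with about 20 column volumes of buffer containing 0.05% DDM, elute and remove the imidazole. Dialysis alone removes this detergent too slowly. Then use TEV at 1:20 by mass with fresh 1 mM DTT, overnight at room temperature. Try a small portion first to check that the channel stays soluble. LMNG at 0.01% or Elugent at 0.25% is a good alternative, but avoid LDAO and Fos-choline, which can also inhibit. You can return to Zwittergent after cleavage.

If the MBP fusion cuts in Zwittergent, the site is probably hidden by the micelle, by oligomerisation or by aggregation. Check for a void peak on gel filtration, and try DDM anyway, since a different micelle can expose the site. Failing that, lengthen the linker, move the tag, or leave it on if your experiment allows.

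Judge cleavage using boiled samples beside an uncut control, or by a blot against the tag, because such a small shift is easily missed.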